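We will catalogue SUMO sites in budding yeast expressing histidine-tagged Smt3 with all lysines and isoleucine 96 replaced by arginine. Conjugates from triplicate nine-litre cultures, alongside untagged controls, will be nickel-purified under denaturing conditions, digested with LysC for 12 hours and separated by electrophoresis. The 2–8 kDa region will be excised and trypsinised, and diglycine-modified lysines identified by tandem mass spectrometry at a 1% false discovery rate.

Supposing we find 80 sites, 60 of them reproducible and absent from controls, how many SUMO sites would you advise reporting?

I would report none as SUMO sites, because you are excising the wrong gel region. Lysine-free Smt3 survives LysC intact, so its attached peptides will migrate above free tagged Smt3, at roughly 12 kDa or more.

Ubiquitin and Rub1 (yeast Nedd8) are cut by LysC, leaving short remnants on target peptides that can fall within 2–8 kDa. Trypsin then yields the same diglycine mark, making these, chiefly ubiquitin, the likelier source of your 60 sites. Untagged controls cannot exclude this, because ubiquitin attached to SUMOylated proteins co-purifies only in the tagged strain. Reproducibility and the false discovery rate do not identify the modifier either.

Excise the region just above free Smt3 instead.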